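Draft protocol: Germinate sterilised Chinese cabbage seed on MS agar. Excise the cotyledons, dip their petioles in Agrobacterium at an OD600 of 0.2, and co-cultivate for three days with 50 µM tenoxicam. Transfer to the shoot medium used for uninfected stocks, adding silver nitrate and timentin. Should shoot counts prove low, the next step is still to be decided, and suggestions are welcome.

Comments: Nothing here prepares the tissue before it is challenged. A treatment that restrains a response may be ineffective once that response is under way, and conditions chosen for unstressed tissue may no longer suit it.

Tenoxicam probably needs to lower immunity ahead of the dip. In this crop it helps during germination, but not during co-cultivation or shoot induction, so this draft would make it look useless. Infection also increases the NAA requirement. I would try the following.

1. Germinate seed on 50 µM tenoxicam, alongside a solvent control.
2. Omit tenoxicam from every later medium.
3. Divide inoculated explants among the usual NAA level and several higher ones, keeping cytokinin fixed.
4. Count shoots per explant at 25–30 days. Look for about a third more with pretreatment, an estimate with limited support, and adopt the best NAA level.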